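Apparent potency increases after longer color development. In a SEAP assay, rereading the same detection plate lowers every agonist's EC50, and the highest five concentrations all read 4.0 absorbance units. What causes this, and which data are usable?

Your plate reader is saturating. A reading of 4.0 is its ceiling, so the plateau formed by those five concentrations is artificial. SEAP keeps converting substrate between reads, and while the top wells cannot read any higher, the lower ones continue to darken. Progressively lower concentrations therefore reach half of the apparent maximum, and every EC50 falls. Substrate depletion can add to this in the strongest wells.

The usable data are the earlier reads in which the whole curve, including its top, remains within the linear range. That usually means below about 2 absorbance units, depending on the reader. To check, plot blank-subtracted absorbance against development time for the strongest wells and choose a read on the straight portion. EC50s should agree between reads in that window. Use the same time for all the compounds you compare.

If you have several timed reads, you may also be able to rescue the experiment by calculating each well's slope from its unsaturated readings and fitting slope against concentration. If the top wells were already saturated at the first read, that plate cannot give a reliable EC50 or maximum. Deleting those points or fixing the top at 4.0 won't help, because the true plateau is unknown. The lower wells still show activity and allow a rough ranking by the concentration needed to reach a fixed absorbance.

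If you kept the supernatants, just repeat the detection. Try 20 µL of neat, fivefold and twentyfold diluted supernatant in 180 µL of reagent, using your strongest sample, then apply the best dilution across the plate. Read every two to five minutes for an hour and fit the initial rates. For a simple endpoint, read when the reference maximum reaches about 1 to 1.5.

Recheck the maxima afterward, since clipping can make partial agonists look like full ones.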